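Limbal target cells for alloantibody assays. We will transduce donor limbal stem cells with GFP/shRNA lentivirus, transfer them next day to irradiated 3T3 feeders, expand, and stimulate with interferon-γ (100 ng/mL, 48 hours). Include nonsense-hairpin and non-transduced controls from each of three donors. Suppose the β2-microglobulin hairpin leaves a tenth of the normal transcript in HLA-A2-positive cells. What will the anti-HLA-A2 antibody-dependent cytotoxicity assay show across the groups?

Your assay responds to cell death, which depends on bound antibody recruiting effectors, so the first question is how much surface HLA-A2 remains. Interferon-γ raises both heavy chain and β2-microglobulin, and a tenth of the transcript may leave more than a tenth of the protein. To erase protection, though, that remainder would have to support near-maximal killing. The hairpin keeps working during stimulation, and heavy chain needs β2-microglobulin for stable surface display, so partial protection is likelier.

Death could also occur without antibody. If your effectors include NK cells, reduced class I relieves their inhibition, and leftover feeders can add background to an enzyme-release readout. Residual class I should limit the first effect, and feeders should contribute similarly across groups. No-antibody wells for each target will reveal this background. If knockdown gave no protection, adding antibody would raise killing about equally in all three groups.

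Transduction might also slow growth or promote differentiation, but it would have to substantially change antigen display or susceptibility to lysis to mimic protection. That is unlikely with prompt return to feeders, and your nonsense hairpin would expose a general vector effect.

I expect strong, similar antibody-dependent killing of non-transduced and nonsense-hairpin cells from HLA-A2-positive donors, and clearly reduced killing of the β2-microglobulin knockdown cells, probably still above their no-antibody baseline. The reduction need not be tenfold. Any HLA-A2-negative donor should stay near baseline in all groups.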